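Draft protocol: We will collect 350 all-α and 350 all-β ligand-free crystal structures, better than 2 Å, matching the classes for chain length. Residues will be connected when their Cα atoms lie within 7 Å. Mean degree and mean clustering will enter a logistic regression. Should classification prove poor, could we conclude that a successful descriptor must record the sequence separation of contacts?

Comments: Protein size would be the usual suspect, but your length matching deals with it.

The draft discards information twice, first by thresholding and then by averaging, and blames only the second operation. When losses occur in series, failure at the end cannot tell you which was responsible.

Here the 7 Å threshold is the main culprit, probably because it gives both classes plenty of triangles. You would declare sequence separation essential when the unchanged averages work without it near 5.5 Å. That success is confined to a small interval, opening below about 6 Å and gone by 5.0 Å, so amend the protocol as follows.

1. Generate networks from 5.0 to 8.5 Å, retaining sequence neighbours and using fine increments between 5 and 6 Å.
2. Calculate both averages and refit the regression at every distance.
3. Fix the cutoff using training proteins, then measure each class's accuracy on withheld families.
4. State the successful range, and restrict claims of overlap to the distances examined.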